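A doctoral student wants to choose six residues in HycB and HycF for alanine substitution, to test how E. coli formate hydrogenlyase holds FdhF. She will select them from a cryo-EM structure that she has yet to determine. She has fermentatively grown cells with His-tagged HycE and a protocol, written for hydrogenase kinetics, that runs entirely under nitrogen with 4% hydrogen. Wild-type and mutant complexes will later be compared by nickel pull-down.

**1. Will her protocol give a structure from which to choose residues?**

It probably will not. Purifying under hydrogen preserves hydrogenase activity while nearly all FdhF departs, leaving no interface to see. Wild-type pull-downs would also lack FdhF, concealing any mutant's binding defect.

**2. What should she do instead?**

She should keep the fermentative growth but lyse, purify and freeze grids in air, which preserves partial occupancy. After LMNG extraction and nickel capture, she takes the earlier main gel filtration species, pools fractions with a co-eluting 80 kDa band, and confirms FdhF by mass spectrometry. She then picks contact residues from particles containing FdhF. The pull-downs also belong in air, scored as each mutant's FdhF-to-HycE ratio divided by the wild-type ratio.

**3. How far can she trust the outcome?**

It describes air-exposed enzyme, with roughly 20-fold lower hydrogen uptake. Residues near the [NiFe] site or membrane junction deserve caution because those regions suffer in air. Evidence for the atmosphere effect is narrow, so she should verify wild-type retention before ordering primers.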